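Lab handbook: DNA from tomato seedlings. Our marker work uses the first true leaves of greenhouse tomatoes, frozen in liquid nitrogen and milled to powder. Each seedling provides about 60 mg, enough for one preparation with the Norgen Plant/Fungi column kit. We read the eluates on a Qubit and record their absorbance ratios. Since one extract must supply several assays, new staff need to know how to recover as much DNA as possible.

The choice that matters most is to lyse at room temperature instead of the kit's 65°C. Expect roughly half again as much tomato DNA.

1. Add 500 µL Lysis Buffer L and 1 µL RNase A, and vortex for 20 seconds to wet all the powder.
2. Leave at about 25°C for ten minutes, inverting two or three times. Heating may dissolve polysaccharides that hinder column binding, although that explanation is unproven. Avoid cold surfaces, where the CTAB detergent can precipitate.
3. Mix in 100 µL Binding Buffer I and hold on ice for five minutes to help impurities precipitate.
4. Spin through the filter column for two minutes at 20,000 × g to remove debris, then follow the kit instructions.
5. Dilute each eluate according to its own Qubit reading, because the gain varies. Look for A260/A230 near 2.0–2.2.

This advice rests on one laboratory's work with young leaves. Before changing species or kit, try both temperatures on divided spare powders. For grasses and SDS-based kits, begin at 65°C.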